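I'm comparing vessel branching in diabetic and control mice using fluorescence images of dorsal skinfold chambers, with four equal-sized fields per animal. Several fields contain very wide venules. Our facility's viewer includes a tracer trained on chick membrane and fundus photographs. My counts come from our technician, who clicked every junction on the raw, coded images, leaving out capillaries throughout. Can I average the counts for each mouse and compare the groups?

Averaging and comparing is the standard approach, and its weakness is that any counting bias passes straight into the answer. That matters when a tracer trained on membrane and fundus photographs supplies counts for chamber images. It can read a thick venule as many interconnected vessels and count forks more than once, even when length and overlay seem right. Your technician counted on raw images, however, so the tracer contributed nothing to these numbers. Go ahead as planned.

Average the four fields for each mouse, dividing by field area if you want junctions per square millimeter. Plot one point per animal, and report the difference between groups with its confidence interval. Welch's t-test is suitable if the animal means are reasonably close to normally distributed. Your sample size is the number of mice.

Using one person and coded images helps keep the inclusion threshold consistent between groups. State in your methods that counting was manual and excluded capillaries, and limit your conclusion to the vessels counted. The fields with wide venules can stay in.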